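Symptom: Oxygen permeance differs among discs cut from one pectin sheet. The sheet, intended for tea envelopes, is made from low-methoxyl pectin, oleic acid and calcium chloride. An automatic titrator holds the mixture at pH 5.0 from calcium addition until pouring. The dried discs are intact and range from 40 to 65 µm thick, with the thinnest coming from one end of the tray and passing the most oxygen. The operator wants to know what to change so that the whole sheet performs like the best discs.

Assessment: The choice of salt deserves attention when chloride leaves a casting liquid near pH 3.5. Only half of pectin's carboxyl groups are then charged, and the same molar dose of calcium acetate or propionate may tighten the film, probably through better bridging. Here the titrator keeps the pH at 5.0, where about 97% are charged. That acidification is absent, so keep the calcium chloride and treat this as ordinary uneven casting.

Action: Multiply each disc's permeance by its own thickness. If the products agree within measurement error, thickness accounts for the variation. Level the tray and drying shelf, spread the liquid with a fixed blade gap, and adjust the amount cast to match the thickness of the best discs. Retest both ends at the same temperature and humidity. If a disc remains unusually permeable after correction, inspect it for pinholes and reseat its seal.

Note: Reports on alternative calcium salts conflict. Should a future recipe run at low pH, verify any advantage against a chloride control with equal calcium.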